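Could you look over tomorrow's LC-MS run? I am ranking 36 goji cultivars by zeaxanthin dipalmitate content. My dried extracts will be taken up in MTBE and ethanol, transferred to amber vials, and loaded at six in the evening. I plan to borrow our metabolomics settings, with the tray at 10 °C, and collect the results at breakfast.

Change the tray to 20 °C before loading, and rely on 0.1–0.2% butylated hydroxytoluene to limit oxidation. In the cold, your ester can lose around a tenth of its signal each hour, probably by crystallizing. Amber glass cannot stop that, and MTBE is no guarantee, so your ranking could largely reflect injection order.

The rate in your extracts is uncertain. Beforehand, inject the strongest one every hour overnight at the new setting and regress area on time. Hourly percentage drift, 100 × slope / intercept, should be near zero.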